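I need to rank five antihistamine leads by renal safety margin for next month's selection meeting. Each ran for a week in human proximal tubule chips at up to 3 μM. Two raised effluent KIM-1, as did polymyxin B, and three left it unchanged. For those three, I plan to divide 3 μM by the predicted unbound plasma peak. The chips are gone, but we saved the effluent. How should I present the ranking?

Those three margins need a no-injury concentration, which you do not yet have. KIM-1 release is regulated and can stay flat at tenfold a concentration that kills cells, even when polymyxin B raises it. Your ranking could therefore favor a damaging lead. Evidence is too thin to say how often this happens, so check each compound.

1. Rerun all five for the full week in chips, with both controls. Short plate assays can understate injury.
2. At every dose, perfuse calcein AM (2 μM), ethidium homodimer-1 (4 μM) and Hoechst 33342 (50 μM) for 20 minutes at 5 μL/min. Incubate for 10 minutes at 37 °C.
3. Count at least three random regions per tubule and calculate each chip's percent viability as 100 × (nuclei − dead cells) / nuclei.
4. Quantify parent and metabolites in inlet medium, effluent and lysates by LC–MS/MS. Include a cell-free chip, since device losses would inflate your margins.

Base provisional margins on the highest verified exposure without detectable injury, preferably across donors. Until then, list those three as "injury undetermined."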